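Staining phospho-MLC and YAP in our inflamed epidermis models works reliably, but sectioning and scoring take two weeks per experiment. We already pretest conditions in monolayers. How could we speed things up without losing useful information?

I'd try whole-mount staining with automated scoring, which removes sectioning and keeps the layer information your monolayers lack.

1. Fix in 4% paraformaldehyde for about an hour, cut out the membrane and halve it, banking one piece for sections.
2. Permeabilise in 0.5% Triton, incubate primaries for one or two nights with a junction marker, then add secondaries and DAPI. Clear in glycerol if needed.
3. Take confocal stacks at fixed settings, and use Cellpose or CellProfiler to score nuclear to cytoplasmic YAP and junctional phospho-MLC, separating basal from suprabasal cells.

Validate against sections from one experiment, checking particularly for uneven antibody penetration. If that is poor, embed several conditions in one block and batch-score slide scans in QuPath. Keep conventional sections for morphology and final confirmation.

Pretest on YAP and junctions, but judge phospho-MLC in tissue. Psoriasis-like cytokines can raise it in monolayers, even on soft gels, yet lower it in epidermis, while nuclear YAP rises in both.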